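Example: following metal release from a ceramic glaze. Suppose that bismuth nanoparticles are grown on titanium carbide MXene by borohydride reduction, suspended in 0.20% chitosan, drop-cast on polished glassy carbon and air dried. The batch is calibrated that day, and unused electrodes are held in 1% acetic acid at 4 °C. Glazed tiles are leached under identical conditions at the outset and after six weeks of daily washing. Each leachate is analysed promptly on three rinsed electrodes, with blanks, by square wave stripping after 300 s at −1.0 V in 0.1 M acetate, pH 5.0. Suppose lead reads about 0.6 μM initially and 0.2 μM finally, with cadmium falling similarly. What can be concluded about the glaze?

At face value, washing has cut metal release by about two thirds. But that assumes the electrodes kept their original sensitivity, and they spent six weeks in dilute acetic acid, the usual solvent for chitosan. Even at 4 °C, the uncrosslinked binder will swell and dissolve, shedding bismuth and MXene. A depleted coating would lower both metal signals together, as seen here. Triplicates share the damage, and blanks cannot reveal lost sensitivity.

The glaze may really release less, but these readings cannot establish that. Remeasure the final leachate on freshly made, freshly calibrated electrodes, ideally by standard addition, before comparing it with the initial 0.6 μM.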